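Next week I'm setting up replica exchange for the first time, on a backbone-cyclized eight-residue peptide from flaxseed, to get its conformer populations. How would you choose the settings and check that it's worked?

I'd use temperature replica exchange with RSFF2 in TIP3P, or match your NMR solvent.

1. Confirm that the topology contains the closing bond and no charged termini.

2. Span 300 to 500 K at constant volume, typically with 24 to 40 replicas. Attempt exchanges every 2 ps, aiming for 20% to 30% acceptance.

3. Run two different starting conformers for 200 ns per replica, discarding the first quarter.

4. Look for repeated round trips and 300 K cluster populations agreeing within about five points, then compare with NMR.

5. Check that replicas cross between clusters in both directions. Agreeing runs may share a trap, because escape can require neighbouring psi angles to flip together. If crossings are rare, raise the top temperature and cross-check with simulated tempering.

Flaxseed peptides usually contain proline, whose cis/trans exchange can stay frozen even at 500 K, so start from different isomers. If they never interconvert, add metadynamics on those omega angles, or simulate each separately and weight by NMR.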